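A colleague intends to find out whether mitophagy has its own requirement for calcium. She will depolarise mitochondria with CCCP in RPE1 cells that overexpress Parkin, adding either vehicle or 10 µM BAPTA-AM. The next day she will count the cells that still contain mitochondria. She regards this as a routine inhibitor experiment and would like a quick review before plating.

A quick reading would credit the retained mitochondria to a mitophagy-specific need for Ca²⁺, when this dose markedly lowers autophagic flux as a whole in these cells. It does so even without CCCP. Clearance depends on autophagy, so that loss probably accounts for some of the block, although how much is unsettled.

The essential revision is to halve the BAPTA-AM to 5 µM. She should expect a milder block and no detectable change in flux. She can give CCCP and chelator together for 3 h, then score after 21 h in fresh medium. Brief exposure has not been shown to make 10 µM safe. Any other dose first needs an LC3 blot with and without 200 nM bafilomycin A1, to see whether lipidated LC3 accumulates as much as in vehicle.

Inhibition at 5 µM could still be an off-target action. I recommend going ahead at that dose and adding a joint knockdown of all three IP3 receptors, scored by microscopy with its own flux control, before she claims a role for calcium.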